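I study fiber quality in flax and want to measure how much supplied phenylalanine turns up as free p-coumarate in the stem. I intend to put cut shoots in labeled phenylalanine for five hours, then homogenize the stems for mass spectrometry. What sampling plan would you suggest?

Label enters at the cut, and homogenizing averages whatever distribution results. In four-week-old Col-0 Arabidopsis fed 0.3 mM for six hours, labeled phenylalanine and p-coumarate are roughly twenty- to thirtyfold more concentrated in the bottom 2 cm, so whole stems dilute the signal. Check whether flax does likewise. Feed three replicate sets, rinse, and measure both compounds, labeled and unlabeled, in consecutive 2 cm sections. Include briefly dipped, rinsed controls, repeating with better washing if they read high. If label declines steeply, extract and calibrate the base separately.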